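Deleting a matrix biosynthesis gene to stop bacteria from clumping can change a regulator's measured effect on a reporter for that same locus. In static Vibrio fischeri cultures, removing the regulator LitR roughly doubles activity of the sypA polysaccharide reporter when the matrix gene sypQ is deleted, but adds very little when the locus is intact. A deletion put into every strain to keep optical density reliable therefore does not necessarily cancel out of the comparison.

The cause is unknown. One untested explanation is that losing both the regulator and the polysaccharide triggers stress or feedback that raises transcription. Alternatively, the regulator may act in both backgrounds, while the most active cells in intact strains stick in the biofilm and escape sampling or lysis. These explanations favor opposite pairs of strains, so treat a disagreement as unresolved until your measurement includes the biofilm cells.

Measure the reporter in four strains: wild type, regulator mutant, matrix mutant and double mutant. This approach can expose a disagreement, although it has not been compared with an independent measure of transcription. Before letting nonclumping strains represent normal biofilms, run this check:

1. Grow all four strains and a promoterless control under biofilm-forming conditions.
2. Assay the usual aliquot. Lyse everything remaining, including surface and wall growth, confirm lysis microscopically, assay and normalize to protein.
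3. Compare the regulator's fold effect between backgrounds. If whole cultures disagree, use the intact whole-culture result. If they agree, use the nonclumping pair. Disagreement confined to aliquots suggests measurement bias. If clumps survive or signals barely exceed the control, the check is inconclusive.

Whole-culture harvesting is the first remedy to try for sampling bias, although it is not validated here. A disagreement that survives complete recovery and lysis supports a biological difference without identifying the mechanism.

The discrepancy is established for this one regulator, promoter and deletion in strain ES114, grown statically in calcium-supplemented LBS medium. In practical experience, it recurs in rebuilt strains. With shaking, removing LitR gives no clear increase even without sypQ. Do not assume that other promoters, deletions or species are unaffected.

A matrix deletion remains the right tool for asking whether a biofilm needs that polysaccharide, or for studying matrix-deficient cells themselves. For conclusions about regulation in normal biofilms, use nonclumping strains once whole-culture measurements agree between backgrounds for your promoter and conditions.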